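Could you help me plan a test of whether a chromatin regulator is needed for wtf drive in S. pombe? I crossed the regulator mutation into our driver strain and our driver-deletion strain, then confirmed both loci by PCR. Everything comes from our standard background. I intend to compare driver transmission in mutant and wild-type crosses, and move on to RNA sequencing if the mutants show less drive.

First establish that your four parents differ only as intended. Each construction cross gave a wtf paralog a chance to acquire driver sequence by gene conversion and become an antidote. You could then credit the regulator with that antidote's effect.

Rank the paralogs by similarity to the driver's poison protein, starting with close antidote-only genes and keeping imperfect matches. Using unique flanking primers, Sanger-sequence these genes and the target locus end to end in all four strains. PCR bands cannot reveal substitutions. Align the alleles against the reference, each other and the driver, watching last exons, repeat counts and C-terminal residues.

Replace any suspect strain, or delete the locus in both partners, and cross with and without it. The frequency of these events is unknown, and resemblance alone does not prove suppression.

Then calculate killing as k = 2 − 1/T for each clean cross, where T is driver transmission. An unlinked, fully effective suppressor in one parent would have halved that estimate. Proceed to RNA sequencing if the verified mutants still show weaker killing.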